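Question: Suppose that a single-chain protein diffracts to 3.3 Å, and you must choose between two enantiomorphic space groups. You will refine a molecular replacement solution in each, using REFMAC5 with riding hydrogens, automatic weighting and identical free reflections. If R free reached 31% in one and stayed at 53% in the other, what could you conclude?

Model answer: Unequal test sets might be the first concern, but the free reflections are identical.

Both models carry an extra that involves no refinable quantities, and such extras can still shift a score. Here it is the hydrogens, which at worse than 3 Å usually raise REFMAC5's R free by about half a percentage point, through an unknown cause. That matters when polishing a model or separating close rivals.

These rivals are 22 points apart, however, and both were treated alike. Even a penalty of two points couldn't reorder them. A value of 53% is near that of a random model, whereas 31% indicates a substantially correct one. Accept the space group giving 31%, with no need to repeat either run.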